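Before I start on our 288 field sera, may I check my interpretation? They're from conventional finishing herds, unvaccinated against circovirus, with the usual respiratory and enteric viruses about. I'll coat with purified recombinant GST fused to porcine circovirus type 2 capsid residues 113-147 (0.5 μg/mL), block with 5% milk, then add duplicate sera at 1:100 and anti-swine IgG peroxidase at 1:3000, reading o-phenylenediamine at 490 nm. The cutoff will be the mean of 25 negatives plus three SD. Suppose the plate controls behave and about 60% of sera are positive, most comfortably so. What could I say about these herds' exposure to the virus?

The signal begins as IgG in the pig. Maternal antibody has largely waned by finishing age and these herds are unvaccinated, so capsid-specific IgG points to infection. Recently infected animals may not yet have any. The IgG survives serum preparation well, but on the plate only the fraction recognising residues 113-147 is captured specifically. Antibodies to other capsid regions wash away, and weak responses may disappear at 1:100. These losses all undercount exposure.

Antibodies to other pig viruses could be retained instead, but explaining this result would require strong, widespread recognition of one 35-residue sequence. The usual respiratory and enteric viruses have unrelated capsids, type 3 circovirus is distant, and type 1 differs appreciably in this region. Substantial cross-reaction is therefore unlikely.

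IgG could also bind GST or residual bacterial protein, and the conjugate and substrate would turn it into identical colour. The cutoff absorbs this background if the negatives are comparable farm pigs, but less well if they are young or raised in isolation. With purified antigen at a low coating concentration, it is more likely to add some borderline positives than to account for most of roughly 170 largely clear ones. Testing a subset on GST alone would check this cheaply.

The result would support widespread natural exposure to type 2 circovirus, with about 60% of sampled pigs seropositive in this assay and true exposure quite possibly higher. Herds with several clear positives can be regarded as exposed. It would not establish current infection, its timing or circovirus-associated disease.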